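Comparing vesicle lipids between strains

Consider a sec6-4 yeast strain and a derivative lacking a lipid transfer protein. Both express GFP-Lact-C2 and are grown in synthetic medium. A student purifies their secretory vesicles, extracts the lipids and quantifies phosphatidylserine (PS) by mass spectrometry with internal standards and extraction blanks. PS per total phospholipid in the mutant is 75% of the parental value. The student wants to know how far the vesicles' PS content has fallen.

When PS exposure is inferred from Lact-C2 fluorescence, even PS-free vesicles give a signal, particularly after growth in synthetic medium. Such readings require subtraction of a cho1Δ control grown alike. Here, however, the numbers come from mass spectrometry of the lipid itself, so probe fluorescence contributes nothing to them.

The ordinary ratio is therefore appropriate, and PS content has fallen by 25%. Calculate mutant divided by parent for each independent preparation, and report the mean with its uncertainty. The result describes total PS across both leaflets.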